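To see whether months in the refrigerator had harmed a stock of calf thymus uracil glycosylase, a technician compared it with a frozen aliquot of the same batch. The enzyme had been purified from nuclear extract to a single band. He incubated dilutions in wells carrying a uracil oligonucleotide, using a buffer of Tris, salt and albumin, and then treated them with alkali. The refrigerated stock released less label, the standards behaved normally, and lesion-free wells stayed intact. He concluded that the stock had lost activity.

Accept his reading and calculate the loss from the plate he already has. Low cleavage would be suspect if he had loaded crude nuclear extract without competitor DNA. In that case, other proteins appear to cover the immobilized substrate, and apparent activity can decline beyond about half a microgram per well. His enzyme was separated from those proteins during purification, so there is no reason to repeat the assay with competitor.

He should fit the standards to y = A·exp(−Bx) + C, where y is retained signal and x is activity, and convert each sample with x = −ln[(y − C)/A]/B. Readings close to the plateau should be dropped because they define activity poorly. Using dilutions in which activity is proportional to the amount added, he can then divide the refrigerated stock's activity per microliter by that of the frozen aliquot. That ratio is the fraction remaining relative to frozen storage, and it tells him whether to recalibrate the stock or replace it.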